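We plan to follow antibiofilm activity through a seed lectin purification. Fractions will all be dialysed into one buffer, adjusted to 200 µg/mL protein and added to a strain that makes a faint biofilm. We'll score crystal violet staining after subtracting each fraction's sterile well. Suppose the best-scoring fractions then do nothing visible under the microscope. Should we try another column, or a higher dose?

Most people would blame leftover elution salt, but dialysis into one buffer takes care of that. Notice instead that your score is a difference between two wells, so it can fall either because the culture goes down or because the reference goes up. When a sample gives more background alone than among cells, selecting the lowest scores selects for that discrepancy.

You could thus be purifying whichever protein stains sterile wells best. It probably does so by coating the plastic, which bacteria may hinder, although that explanation is untested. Another column could enrich the same artefact, and a higher dose would not identify it.

Go back to the raw absorbances first. Protein can retain more crystal violet in sterile medium than in a culture, and subtracting that reading can manufacture inhibition. For each fraction, plot treated cultures, buffer cultures and both sterile groups. A sterile fraction well clearly above its culture cannot be that culture's background, and setting the negative result to zero won't mend it. Rescore all cultures against sterile medium with buffer, and tabulate each fraction's sterile staining separately. Pursue fractions whose cultures fall reproducibly below the buffer cultures, since extra dye retention cannot explain that.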